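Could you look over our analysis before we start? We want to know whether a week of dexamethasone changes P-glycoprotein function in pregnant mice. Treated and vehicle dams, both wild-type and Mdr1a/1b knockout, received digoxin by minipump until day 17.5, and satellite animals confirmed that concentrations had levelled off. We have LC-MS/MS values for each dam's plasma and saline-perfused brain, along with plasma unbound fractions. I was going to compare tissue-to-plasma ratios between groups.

Your comparison is sound, and digoxin suits it.

Digoxin does become a poor probe in pregnant mice when the readout is transfer to the fetus. Placental P-gp sits between two syncytial layers connected by gap junctions, and narrow drugs that cross membranes poorly appear to pass through those channels without meeting the pump. That question calls for a bulky, lipophilic substrate such as paclitaxel. Your tissue is maternal brain, where the barrier is a single endothelial layer with P-gp facing the blood, so there is no such detour.

1. Divide each dam's brain concentration by her plasma concentration.
2. Divide that ratio by her plasma unbound fraction, so that altered binding is not mistaken for altered transport.
3. Compare the log-transformed ratios by treatment and genotype.
4. Check that the knockouts stand well clear of the wild types. Complete loss of P-gp should raise the brain ratio by tens of times.

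A lower ratio after dexamethasone indicates more efflux, and a higher one indicates less. If the shift appears in wild types and disappears in knockouts, you can reasonably attribute it to P-gp.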